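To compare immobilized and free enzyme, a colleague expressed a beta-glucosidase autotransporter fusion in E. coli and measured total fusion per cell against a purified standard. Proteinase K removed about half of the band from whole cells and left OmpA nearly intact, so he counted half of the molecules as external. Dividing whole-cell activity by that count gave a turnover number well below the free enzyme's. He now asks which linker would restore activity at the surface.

The linker decision should wait, because the turnover number depends on an unsupported count of external molecules. A poorly tolerated fusion can open the envelope to protease. Soluble periplasmic proteins may then fall by almost half while roughly nine-tenths of OmpA survives. His cells might display almost nothing, with substrate reaching enzyme inside them. For now, exposure is undetermined, and he should proceed as follows.

1. Split induced cultures of the fusion strain into mock and digested portions. Start with 100 µg/ml proteinase K at 37 °C for 30 minutes, and stop with PMSF.
2. Blot each pair for the fusion, OmpA and soluble periplasmic SurA. This addition matters most. SurA must come from these cells, since an empty-vector culture cannot show harm done by the fusion.
3. Divide digested by mock signal to get F for the fusion and S for SurA.
4. If F and S agree within replicate variation, report that exposure was not demonstrated, and withdraw the surface turnover number.
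5. If F is clearly lower, estimate the exposed fraction as 1 − F/S. This correction is unvalidated and treats internal fusion and SurA as equally vulnerable, so anything calculated from it is rough. If S is low, stay qualitative and try weaker induction or a 60-minute digestion on ice.
6. Confirm by immunofluorescence on unpermeabilized cells, using displayed and periplasmic controls. Remember that a buried epitope can also prevent staining.
7. Look for elongated cells by phase contrast, as growth curves can miss stress.

He should also check that the enzyme can be digested at all, since resistant cargo makes exposure look smaller, and examine the medium for released cargo.

Changing linkers to improve surface activity makes sense once fusion loss clearly exceeds SurA loss and the cells stain. Otherwise, his next task is to establish that he can get the enzyme outside.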